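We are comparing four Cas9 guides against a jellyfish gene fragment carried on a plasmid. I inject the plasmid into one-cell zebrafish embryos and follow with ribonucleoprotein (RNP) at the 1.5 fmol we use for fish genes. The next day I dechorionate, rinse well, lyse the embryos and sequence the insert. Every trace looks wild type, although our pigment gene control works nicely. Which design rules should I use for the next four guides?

Keep these guides for now and change the extraction. Injected plasmid probably sits mostly unedited in the cytoplasm, beyond the reach of rinsing, and hides nuclear indels. Repeat with 3 fmol of RNP. At 24 hours, homogenize 20 embryos in ice-cold nuclear isolation buffer and pellet at 10,000 × g. Resuspend, then spin through 1 M sucrose in PBS at 5,000 × g, twice. Run each spin for 8 minutes at 4°C. Extract and sequence DNA from that nuclear pellet. Evidence is limited, so sequence the first supernatant too, expecting less editing there.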